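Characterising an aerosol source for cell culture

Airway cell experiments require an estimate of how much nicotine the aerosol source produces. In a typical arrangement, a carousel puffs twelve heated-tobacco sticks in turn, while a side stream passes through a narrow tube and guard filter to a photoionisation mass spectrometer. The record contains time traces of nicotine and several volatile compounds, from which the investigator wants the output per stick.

Base the estimate on the earliest sticks after cleaning. Accumulating deposits can take up nicotine, making later peaks smaller and delayed, so waiting for a plateau risks understating output. Steady cigarette readings do not exclude this.

Begin with a clean tube and new filter. Overlay nicotine on a volatile compound's trace, and average consecutive sticks from the first, stopping before nicotine falls behind or its area shrinks. Clean again before collecting more. The onset is poorly established across instruments, so locate it yourself and confirm that cleaning restores the response.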